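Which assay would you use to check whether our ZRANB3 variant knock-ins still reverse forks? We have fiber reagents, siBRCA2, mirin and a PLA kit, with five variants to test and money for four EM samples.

Use the fiber degradation assay after BRCA2 knockdown. Degradation requires reversed forks, so functional variants should give shortened tracts, while reversal-defective ones should stay protected.

Run all five alongside wild-type and ZRANB3 knockout or knockdown cells. About 48 hours after siBRCA2, label with 25 µM CldU and then 250 µM IdU for 30 minutes each, followed by 4 mM hydroxyurea for five hours, with and without 50 µM mirin. Include control siRNA and score 150 fibers per condition, blind, in three experiments. Expect IdU/CldU ratios around 0.6 to 0.7 with reversal and near 1 without it. Blot for both proteins in every line, because poor BRCA2 knockdown or an unstable variant will also look protected.

For an independent check, add 25 to 50 nM camptothecin during the second label, without siBRCA2. Cells defective in ZRANB3-mediated reversal fail to slow their forks normally. This becomes the better screen if your knockout doesn't clearly rescue degradation.

Spend the EM on wild type, knockout and the two most informative variants, all given the same drug with BRCA2 intact, so that degradation doesn't hide reversal. If one variant carries the paper, run it against wild type twice instead.

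Keep the PLA kit for explaining the defective variants, since ZRANB3 proximity to EdU reports recruitment and can't tell you whether forks reverse.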